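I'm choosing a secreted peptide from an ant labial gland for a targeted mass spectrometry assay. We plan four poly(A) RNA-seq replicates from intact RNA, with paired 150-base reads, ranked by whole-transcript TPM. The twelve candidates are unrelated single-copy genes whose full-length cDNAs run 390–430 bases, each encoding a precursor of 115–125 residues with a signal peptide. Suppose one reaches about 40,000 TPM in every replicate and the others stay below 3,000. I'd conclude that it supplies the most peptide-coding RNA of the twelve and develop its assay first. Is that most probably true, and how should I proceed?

The gap is more than thirteenfold, so I need to ask whether anything between gland and count table could favour one candidate that strongly. Poly(A) capture can favour 3′ ends in degraded material, but this RNA is intact and the transcripts are short. Tail lengths might differ, although that would be an unlikely source of so large a gap among ordinary secretory messages.

Fragmentation and bead cleanup can lose transcripts of around 400 bases, and effective length corrections become sensitive when inserts approach transcript size. That could distort comparison with long messages. These twelve span only 390 to 430 bases, however, so they should suffer similar losses and receive similar corrections. Base composition could alter amplification reproducibly, but it would have to be extreme to reverse this ranking.

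At mapping, unrelated single-copy genes give reads little opportunity to land on the wrong candidate. Could whole-transcript TPM be counting mostly noncoding sequence, or an abundant separate RNA lying within a long untranslated region? A precursor of 115 to 125 residues takes roughly 345 to 375 bases, so nearly all of each cDNA is coding, and there is hardly room for that. Any 150-base read from these transcripts must overlap the coding region. Agreement across four replicates also makes a sampling accident implausible.

Beyond the RNA, translation, processing, storage and ionisation will determine the peptide signal. Those could change which peptide is easiest to detect, but the stated conclusion concerns only RNA, and abundance is a sensible basis for choosing where to start.

The conclusion is very probably true, and I would develop that candidate's assay first in the usual way, selecting targets from the predicted mature peptide and confirming them in gland extract against a labelled synthetic standard.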